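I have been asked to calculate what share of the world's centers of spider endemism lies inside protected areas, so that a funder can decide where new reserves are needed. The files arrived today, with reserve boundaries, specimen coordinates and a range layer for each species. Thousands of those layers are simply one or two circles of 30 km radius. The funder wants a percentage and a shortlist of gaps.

My percentage depends on getting the centers right. Weighting by inverse range area would turn collecting sites into hotspots, because those circles usually understate ranges. If collectors favored reserves, I would overstate protection.

I'll sum 1/(A + c) per equal-area cell, with A as range area and c initially 60,000 km², some twenty circles. Anything near one circle damps too little. That figure is only a rule of thumb, so I'll scan 0 to 120,000 and take the smallest value that largely clears isolated specks but spares documented small centers. Then I'll overlay the reserves.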